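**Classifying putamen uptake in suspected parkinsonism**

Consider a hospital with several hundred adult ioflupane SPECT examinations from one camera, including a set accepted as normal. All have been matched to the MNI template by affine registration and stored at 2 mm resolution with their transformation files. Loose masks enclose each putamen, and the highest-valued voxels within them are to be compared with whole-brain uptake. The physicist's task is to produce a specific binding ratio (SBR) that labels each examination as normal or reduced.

A quick analysis using the same number of voxels for everyone would overstate binding in small heads and understate it in large ones. Registration multiplies all volumes by a factor, DET, that is inversely proportional to head volume. Natural striatal volume rises only as intracranial volume^0.4, leaving registered striatal volume proportional to DET^0.6. The larger that volume, the more a fixed sample concentrates on its hottest core. An ordinary difference in head size can shift SBR by around a tenth, enough to conceal a borderline deficit.

The remedy is to let the sample grow with the registered striatum.

1. Obtain the matrix A that takes native millimeters to template millimeters. Strip out voxel-size scaling, and invert any matrix saved the other way round.
2. Compute DET = |det(A[:3,:3])|. Values should center near 1.4 and span about 0.9 to 2.0. Verify that smaller heads give higher values, because a reversed matrix would worsen the bias.
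3. Set **N = round((10,000 mm³ / voxel volume) × DET^0.6)**. On this grid, N is 1,250 at DET = 1.0 and 1,530 at DET = 1.4. Each mask must hold comfortably more than the largest N.
4. For each putamen, calculate SBR = (mean of the N hottest voxels / reference uptake) − 1. Use the lower side for classification.
5. Establish new normal limits, since corrected normal values are roughly 10% lower.
6. Regress normal SBR on DET with and without correction. Look for a weaker but still positive relationship, a narrower normal distribution, and clearer separation from reduced examinations.

Expect a modest gain in classification, with better sensitivity and possibly a little less specificity. Evidence across cameras is lacking, which makes the last step important. The formula does not carry over directly to nonlinear warping, native-space measurements, or tight anatomical masks.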